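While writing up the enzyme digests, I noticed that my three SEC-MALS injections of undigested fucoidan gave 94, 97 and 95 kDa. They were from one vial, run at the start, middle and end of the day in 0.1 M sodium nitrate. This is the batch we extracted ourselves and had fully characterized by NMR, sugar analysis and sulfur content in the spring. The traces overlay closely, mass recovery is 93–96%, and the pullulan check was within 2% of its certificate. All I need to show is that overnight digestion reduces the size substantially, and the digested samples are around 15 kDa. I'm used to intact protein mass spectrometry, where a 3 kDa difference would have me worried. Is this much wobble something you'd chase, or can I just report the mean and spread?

Just report the mean and spread. Your injections give 95.3 ± 1.5 kDa (mean ± SD), a relative standard deviation of 1.6%, which is good repeatability for SEC-MALS. The overlapping traces, high recovery and pullulan check all support it, and there's no steady drift through the day.

Intact protein MS measures a defined molecule, so 3 kDa there means a real chemical difference. Here you're estimating an average over a broad distribution from light scattering and concentration signals, and small differences in baselines or integration limits easily move it by a couple of percent. Your drop to about 15 kDa is roughly sixfold, and about 50 times that standard deviation.

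For the write-up, I'd include the following:

1. Say which average you're quoting, presumably Mw, and describe the three runs as replicate injections from one vial, since they measure instrument repeatability.
2. Give the column, eluent, dn/dc and its source, recovery and pullulan result. The dn/dc affects the absolute masses, but largely cancels in the comparison if you use the same value for both.
3. Overlay the undigested and digested refractive index traces, because the shift to later elution makes your point at a glance. Add dispersities if you have them.

You could write, "Overnight digestion reduced the weight-average molar mass from 95 ± 2 kDa (mean ± SD, three injections of one sample) to approximately 15 kDa." You don't need any more runs to support that.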